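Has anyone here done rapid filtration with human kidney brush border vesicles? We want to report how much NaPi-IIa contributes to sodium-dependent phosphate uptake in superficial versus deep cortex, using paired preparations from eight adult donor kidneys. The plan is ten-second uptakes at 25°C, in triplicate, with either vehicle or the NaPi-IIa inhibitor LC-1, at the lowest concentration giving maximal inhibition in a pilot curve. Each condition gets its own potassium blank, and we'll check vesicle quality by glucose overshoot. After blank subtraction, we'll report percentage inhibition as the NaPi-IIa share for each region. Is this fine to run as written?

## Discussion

The transport measurement looks sound. Ten seconds at 25°C should be reasonably near the initial rate, separate potassium blanks cover binding and sodium-independent entry, and glucose overshoot shows that the vesicles hold a gradient. Pairing removes much of the donor variation, while using percentages largely cancels regional differences in membrane enrichment.

The harder step is equating inhibition with the NaPi-IIa share. That requires LC-1 to block essentially all of NaPi-IIa while sparing the other carriers. Your vesicles should also contain its close relative NaPi-IIc, along with some PiT-2, and both are sodium-dependent, so the potassium blank removes neither. NaPi-IIc is easy to dismiss in adult mice, but its loss causes substantial phosphate wasting in people, so I wouldn't assume it is minor here.

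Could the pilot curve settle this? I don't think so. Two transporters with overlapping sensitivities can give one smooth curve, and choosing maximal inhibition would then select a dose that blocks both. I don't know LC-1's selectivity between the human proteins under your conditions, and its label as a NaPi-IIa inhibitor doesn't establish that. If the transporter mix changes with cortical depth, cross-inhibition would inflate the two estimates unequally and could erase the very difference you want.

So I see a real risk of overestimating NaPi-IIa, and I wouldn't use the donor material yet. First test LC-1 against human NaPi-IIa, NaPi-IIc and PiT-2 expressed separately, matching your sodium, phosphate and pH. If a concentration blocks the first almost completely and spares the others, run your design at that dose. Otherwise, report the result as the LC-1-sensitive fraction of uptake.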